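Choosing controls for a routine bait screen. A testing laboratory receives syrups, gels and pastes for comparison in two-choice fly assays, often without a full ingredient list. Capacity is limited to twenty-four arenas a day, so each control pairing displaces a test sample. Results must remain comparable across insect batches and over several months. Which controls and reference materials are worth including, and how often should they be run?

I'd reserve six of the twenty-four arenas each day: four for a fixed reference bait against a standard blank, and two for blank against blank. The reference shows whether the flies are responding and links results across months, while the blank pairs reveal side bias as results accumulate. That leaves eighteen arenas, enough for six samples in triplicate, each directly against the blank. Repeat each sample on three days, using at least two insect batches, with positions randomised and sides balanced.

Use plain agar as the blank. Flies can visit and linger at a gel with no food value far more than at water, so a water blank can make almost any gel or syrup look attractive. Start at 1 to 2% and check that it stays moist and raised throughout the assay. A saturated wick controls for moisture but may miss responses to shape or texture. Match the dish, amount and exposed area to the samples, and fix fly age, sex, starvation time, humidity and time of day. The response to agar may vary between species and setups, so measure yours at the outset with about eight arenas of agar against water.

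For the reference, choose something that gives a clear but submaximal response against agar, such as yeast and sugar for Drosophila or hydrolysed protein for tephritids. Freeze single-use aliquots from one large batch, and overlap old and new lots for three days before switching. A commercial bait is better when clients want a market benchmark.

Ask clients for their formulation without attractant, since that is the only true vehicle control. Otherwise, run a generic syrup, gel or paste blank in about six arenas when that sample type first arrives, then monthly. These indicate how much response the physical form can produce, but conclusions still apply to the whole product. Save mesh-covered tests for promising samples or claims about odour.

With each new insect batch, increase the reference to six arenas on the first day. Chart its daily preference and total response, setting warning limits at two standard deviations and repeat limits at three after fifteen to twenty runs. Report each sample's ratio to its own agar blank beside that of the same-day reference, with confidence intervals and raw counts. Don't pool blanks across pairings, because their visits depend on what is opposite. Once side bias is demonstrably low, blank pairs can drop to weekly, but keep the reference daily.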